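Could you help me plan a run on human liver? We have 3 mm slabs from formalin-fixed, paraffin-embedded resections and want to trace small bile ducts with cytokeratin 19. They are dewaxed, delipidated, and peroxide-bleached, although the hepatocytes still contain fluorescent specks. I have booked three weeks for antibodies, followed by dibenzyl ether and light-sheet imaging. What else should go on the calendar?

The conventional move is to stain first and then quench those specks with copper sulfate, as on sections. In cleared slabs, that dims the antibody signal as well, so your finest ducts could fade with the lipofuscin, and rinsing may not recover them. Put copper on the calendar ahead of the antibodies.

On day one, wash out the peroxide with two hour-long changes of PBS. Incubate for three hours, protected from light, in 10 mM copper sulfate made in 50 mM ammonium acetate, pH 5. Repeat the two washes and leave in fresh PBS overnight, all with gentle agitation at room temperature.

On day two, begin permeabilization, followed by blocking and staining. The quench will outlast your three weeks, so don't repeat it.

This advice rests on qualitative observations, and not every lab finds the same. Run neighboring trimmings first, with and without copper and with and without primary. Using one exposure, check superficially and centrally that hepatocyte background drops and duct intensity above background is preserved.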